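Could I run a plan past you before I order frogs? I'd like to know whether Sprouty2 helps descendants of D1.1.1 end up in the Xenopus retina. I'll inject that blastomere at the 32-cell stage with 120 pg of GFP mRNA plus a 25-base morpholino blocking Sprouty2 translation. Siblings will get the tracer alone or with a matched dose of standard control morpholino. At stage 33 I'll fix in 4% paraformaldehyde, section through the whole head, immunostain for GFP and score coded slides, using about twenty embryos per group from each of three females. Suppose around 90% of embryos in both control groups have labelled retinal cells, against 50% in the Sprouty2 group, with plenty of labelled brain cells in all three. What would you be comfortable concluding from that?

If I follow a descendant of D1.1.1, it inherits tracer and morpholino through rapid cleavages, makes less new Sprouty2 as development proceeds, and probably feels FGF signalling more strongly. It then moves during gastrulation, settles inside or outside the eye field, and is fixed roughly two days after injection.

My first question is whether it could reach the retina but go dark. The mRNA decays and division dilutes the protein, but GFP is stable, and immunostaining should readily detect this dose at stage 33. To explain the result, the signal would have to vanish from every retinal descendant in nearly half the embryos that would otherwise score positive. With control retinas labelled and brain cells plentiful in all groups, I find that unlikely. Nor must the knockdown last until fixation, since the cell's position records earlier events.

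Next I wonder whether the cell is simply poisoned. The matched control covers the injection and general morpholino burden, and abundant brain labelling argues against wholesale loss of the clone. Selective loss of retinal cells remains possible, although that would still be a reduced retinal contribution.

Finally, the cell could be responding to something else that this sequence binds. The standard control cannot test that, so it limits how firmly I can name Sprouty2, although nothing here points to an off-target effect.

If the drop holds across the three females, I would be comfortable concluding that the Sprouty2 morpholino reduces the proportion of embryos with D1.1.1 descendants in the retina from about 90% to 50%, supporting a role for Sprouty2 in that contribution. I would not yet say whether it acts through movement, fate or survival. I would order the frogs, and add a rescue with morpholino-resistant Sprouty2 mRNA when you want to make the gene attribution firm.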